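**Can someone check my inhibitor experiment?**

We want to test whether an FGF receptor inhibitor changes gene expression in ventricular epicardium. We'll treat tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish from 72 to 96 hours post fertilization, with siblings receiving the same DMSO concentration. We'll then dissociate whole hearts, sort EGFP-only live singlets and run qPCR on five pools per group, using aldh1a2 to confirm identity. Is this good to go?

**Accepted answer**

People will ask about solvent effects, but your matched siblings cover those.

I'd look harder at "EGFP-only", which decides in advance what a true target must look like. Any subgroup that breaks the assumption disappears, and the survivors then seem to confirm it. Something similar happens in hunts for heat-sensitive mutations: people discard gene-destroying variants, assuming that these would harm cells at every temperature, and so miss genes that only become necessary when it's hot.

Your assumption is that epicardium never shows the muscle color. In your line at 96 hours, some of it does, weakly, and those cells lie on the ventricle. The reason is unknown. Your gate will deplete ventricular epicardium and probably leave a disproportionate amount from the outflow tract, so a ventricular drug response could look small or absent. Both regions express aldh1a2, which therefore won't warn you.

Before running it, put intact treated and control hearts on a confocal and map dim double-positive cells in individual optical sections. Where they prove epicardial, bring that population into your gate, using nonfluorescent and single-color hearts to place the boundaries. Log the double-positive fraction for each pool, in case treatment shifts the regional mix. Collect mCherry-only cardiomyocytes too, and confirm that your epicardial sample has much less sarcomeric RNA. To exclude outflow tract cells, dissect that region away before dissociating.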